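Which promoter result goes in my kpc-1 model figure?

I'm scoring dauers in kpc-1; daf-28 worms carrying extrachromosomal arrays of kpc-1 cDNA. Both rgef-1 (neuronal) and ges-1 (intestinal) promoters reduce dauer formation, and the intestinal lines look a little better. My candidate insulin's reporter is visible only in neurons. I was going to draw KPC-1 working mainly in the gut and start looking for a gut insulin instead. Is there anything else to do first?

Keep your neuronal candidate for now. A convertase made in the intestine may be released and reach precursors from elsewhere, so strong gut rescue of dauer formation is compatible with a neuronal substrate. Arrays also overexpress, and the better promoter may simply make more enzyme.

The result that belongs in your model is tissue-specific knockout. Take kpc-1 out of neurons, gut or both in daf-28 animals, and count dauers. Repeat the rescues with single-copy insertions, adding a tissue where you detect no native KPC-1.

Use array-negative siblings as controls for your existing lines. Express rescue as (double mutant − transgenic)/(double mutant − daf-28 alone), all as dauer frequencies, and measure expression before calling either tissue better. Next, delete your candidate insulin. If gut rescue depends on it, that rescue should weaken or vanish.

Please treat action at a distance as something to check. It has little direct support, and nobody's rescue curve demonstrates extracellular cleavage. For other readouts, convertases can work perfectly from one neuron class and fail from intestine, and the disagreement between labs remains unexplained.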